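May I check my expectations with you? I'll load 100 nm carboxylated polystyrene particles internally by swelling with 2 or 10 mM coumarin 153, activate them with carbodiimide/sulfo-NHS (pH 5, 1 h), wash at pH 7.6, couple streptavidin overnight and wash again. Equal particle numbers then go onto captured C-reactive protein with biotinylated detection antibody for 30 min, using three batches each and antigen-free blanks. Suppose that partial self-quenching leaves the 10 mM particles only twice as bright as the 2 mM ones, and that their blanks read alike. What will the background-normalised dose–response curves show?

I'll follow the dye first. Swelling puts some coumarin 153 into the polystyrene, while the rest stays in the liquid or on the surface and is largely washed away. It has no carboxyl or primary amine, so activation shouldn't consume it, and it stays neutral at both pH values. Could it escape overnight? Some near the surface could, but it is hydrophobic and the deswollen polymer is glassy. Erasing a twofold advantage would require the brighter particles to lose half their emission relative to the others, whereas similar fractional losses would preserve the gap or widen it by relieving quenching.

Next, the particles bind or are washed off. Buried dye should barely affect streptavidin coupling, so I expect similar numbers bound at each antigen concentration. Finally, I divide by the blank. If nonspecifically stuck particles dominated it, it would double too and cancel the gain. But the blanks read alike, which suggests mostly plate and instrument background.

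I therefore expect two curves rising from a signal-to-blank ratio of 1, with the 10 mM curve about twice as far above that baseline. Where the 2 mM particles give 3, the 10 mM particles should give about 5. Midpoint and saturation concentrations should be similar, and the detection limit roughly halved if blank noise is also comparable.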